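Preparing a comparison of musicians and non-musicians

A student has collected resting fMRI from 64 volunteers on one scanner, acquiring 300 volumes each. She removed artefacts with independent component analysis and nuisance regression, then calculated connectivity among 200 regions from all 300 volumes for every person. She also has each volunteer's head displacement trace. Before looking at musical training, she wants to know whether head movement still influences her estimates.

A motion average describes only the frames that enter it. When high-motion frames are scrubbed, the average over those remaining omits the worst movements and does not show how much data each person lost. Connectivity can then pass a check against mean displacement while depending on data loss, so the scrubbed count and retained proportion need tests of their own.

Here, all 300 volumes were used for everyone. The scrubbed count is always zero and the retained proportion is always one, so neither can explain differences between volunteers. Mean displacement also includes the largest movements. The usual motion check is appropriate.

The student should correlate mean framewise displacement with each connection across the 64 volunteers. She then permutes the displacement values many times and repeats the correlations to build a null distribution. If the observed and null densities share more than the conventional 95% of their area, there is little sign of a widespread linear motion effect, and she can proceed. Otherwise, she should review the denoising and inspect individual scans first.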